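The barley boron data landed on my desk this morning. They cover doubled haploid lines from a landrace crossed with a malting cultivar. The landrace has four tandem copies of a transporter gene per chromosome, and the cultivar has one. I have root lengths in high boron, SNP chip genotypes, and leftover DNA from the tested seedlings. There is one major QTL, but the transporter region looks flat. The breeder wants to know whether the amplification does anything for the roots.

I need a copy count for every line with a root measurement. I will run quantitative PCR on the leftover DNA against a single-copy gene, calibrated to the cultivar. The chip tells me who inherited the landrace's segment, but an array can contract inside that segment and leave every SNP intact. Enough contraction would flatten a real peak.

I have no evidence yet that this barley array changes, so I will plot counts by flanking haplotype. If they are uniformly four and one, the existing scan stands as a test of the average effect.

Otherwise, I will split the lines by their major QTL allele, check that each group spans a useful range of counts, and regress root length on copies in each. Pooling could dilute an effect confined to one background. I also want to treat counts as categories in case the benefit levels off, and to refit among landrace-haplotype lines alone to hold neighboring variants constant.

Any effect will need confirming in near-identical lines, including one with a single copy. I will call the amplification unimportant only if the confidence intervals rule out a gain the breeder would value.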